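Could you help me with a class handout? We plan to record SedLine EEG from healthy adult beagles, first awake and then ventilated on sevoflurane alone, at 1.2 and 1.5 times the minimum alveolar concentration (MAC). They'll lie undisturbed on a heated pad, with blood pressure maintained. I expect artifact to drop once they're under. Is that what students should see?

Anesthesia quiets the brain along with the muscles, and a quality check can mistake a nearly absent signal for a faulty one, possibly because noise takes over. In dogs, SedLine sometimes flags heavily suppressed EEG as artifact although nothing is moving.

That requires long flat stretches, though. With sevoflurane alone, heavy suppression belongs to doses of about 2 MAC and above. You stop at 1.5, where the EEG is essentially continuous, and a few percent of suppression draws almost no flags.

So your expectation stands. Tell the students to expect moderate artifact and high muscle activity while the dogs are awake, followed by almost no artifact at either anesthetic step, and record as you normally would.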